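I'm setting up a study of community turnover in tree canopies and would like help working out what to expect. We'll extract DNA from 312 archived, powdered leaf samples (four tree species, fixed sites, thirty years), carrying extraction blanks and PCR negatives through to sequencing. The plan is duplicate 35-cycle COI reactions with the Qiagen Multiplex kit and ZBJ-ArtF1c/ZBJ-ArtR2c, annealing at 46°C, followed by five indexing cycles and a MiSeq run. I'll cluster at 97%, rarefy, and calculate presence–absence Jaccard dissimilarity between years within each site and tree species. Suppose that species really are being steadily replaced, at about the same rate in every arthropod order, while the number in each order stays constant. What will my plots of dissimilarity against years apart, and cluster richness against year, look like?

Dissimilarity should rise with the number of years between samples, while cluster richness should scatter around a flat line. The Jaccard curve will be roughly linear at first and bend towards a plateau if much of the community is replaced within thirty years. It will start above zero, because even consecutive samples catch different subsets of the rarer species.

The ZBJ primers do favour some groups, particularly Lepidoptera and Diptera, so it is fair to ask whether they could distort either trend. For that to happen, the community would need to shift towards or away from well-amplified groups, or those groups would need to turn over at an unrepresentative rate. In your scenario, each order keeps its species count and all turn over at about the same rate. The same primers and conditions apply to every year, so you are following a biased subset that behaves like the whole. Species within an order also differ in how well they amplify, but replacements should be better or worse matches about equally often, adding scatter without a direction.

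Your richness values will therefore understate the true number of species, and the proportions of orders will be skewed, but the shapes of both plots hold. As detectable species leave, about as many arrive, keeping the cluster count level while the fraction shared between years steadily falls.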